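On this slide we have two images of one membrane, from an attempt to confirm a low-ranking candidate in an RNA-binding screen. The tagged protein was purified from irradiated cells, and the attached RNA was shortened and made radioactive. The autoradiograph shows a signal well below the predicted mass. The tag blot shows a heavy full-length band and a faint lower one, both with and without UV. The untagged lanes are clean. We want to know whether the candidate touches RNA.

That faint lower band on the blot is what should catch your eye. Overlay the images. If it coincides with label that requires UV, a minor form of the candidate may be carrying the RNA, and reading only the predicted position would have you blame some other protein.

Quantify the forms individually, dividing background-corrected counts by each band's tag intensity in the linear range. Were the small form a twentieth of the recovered protein, using the total would understate its labeling twentyfold.

Have we discovered a special pool in the cell, then? We can't say yet. Proteases work in unirradiated lysate too, so presence without UV tells us nothing about when this form appeared. Because it runs fast, cleavage is our first suspect. Ask whether it accumulates as lysate stands, fades with protease inhibitors or vanishes when the tag moves to the other terminus. Claim a subpopulation only after ruling out cutting in the extract.

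Remember also that film reports how easily RNA gets labeled. The intact protein could bind and still look blank.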